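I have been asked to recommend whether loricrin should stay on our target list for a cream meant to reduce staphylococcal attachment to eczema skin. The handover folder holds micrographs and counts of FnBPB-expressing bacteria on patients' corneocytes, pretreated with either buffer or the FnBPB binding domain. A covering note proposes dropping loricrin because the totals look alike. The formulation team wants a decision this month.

I cannot drop loricrin on these totals. FnBPB promotes aggregation, so its bound domain might mask ligands yet anchor bacteria through their own FnBPB, even without added zinc. That explanation is tentative, especially for eczema skin, so I need a pilot. I will split each sample among buffer and 6 µM domains of FnBPB, loricrin-binding ClfB, and nonbinding ClfA, then score both total bacteria and the fraction in clumps. If ClfB inhibits and ClfA does not, loricrin stays listed, although ClfB's other ligands remain candidates too.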